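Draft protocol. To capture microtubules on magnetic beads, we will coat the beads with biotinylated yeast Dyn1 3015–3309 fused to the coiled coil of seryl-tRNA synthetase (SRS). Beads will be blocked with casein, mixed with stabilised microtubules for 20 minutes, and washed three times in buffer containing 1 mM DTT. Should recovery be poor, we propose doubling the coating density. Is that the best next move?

Comments. This fallback assumes that each anchor is already holding as well as it can. Yet the anchor is a switchable domain, mounted by the very helices that switch it. A mount of that kind imposes one alignment on the helices, and may leave every copy in its low-affinity form, however pure and soluble the protein looks.

In this case SRS holds dynein's stalk so that it behaves as the weak 89:82 register. Denser coating may help by adding contacts, but each would still be weak. Losses in the washes could then persuade you that dynein makes a poor capture reagent.

Two designs give strong binding. One moves the start by four residues, to 3019–3309 (85:82), and locks the stalk with a K3077C/A3250C disulfide. The other dispenses with the stalk, and suits your reducing wash better. Proceed in this order:

1. Confirm the boundaries by sequencing, because 3015–3309 circulates under both register names.
2. Graft Dyn1 3097–3220 directly between 23 residues of SRS's outgoing helix and 29 of its return helix in the fusion vector. Add no flexible linkers.
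3. Measure affinity in solution. Look for a Kd around 1 µM, about ninefold below that of the present fusion.
4. Compare recovery at equal coating density, since the gain on beads needs testing.
5. If you try cross-linked 3019–3309 as well, remove DTT from every buffer that it meets.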